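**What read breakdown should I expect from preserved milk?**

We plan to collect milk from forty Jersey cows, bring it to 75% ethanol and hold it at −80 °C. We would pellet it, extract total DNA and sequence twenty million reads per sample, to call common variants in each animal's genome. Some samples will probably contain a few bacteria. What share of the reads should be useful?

**Best answer**

You are taking the unselective route with harshly preserved material, so I first wondered whether a better method had been written off. Treatments that kill cells often leave their enclosed contents protected, and assuming otherwise sacrifices information.

That matters when people look for scarce bacteria in milk. Storage in 75% ethanol at −80 °C does not rule out lysing the host cells and digesting their DNA. Enough bacterial DNA can survive to reveal organisms that total extraction would miss.

Your target, though, is the cow. However well the bacteria tolerate ethanol, depletion would remove the very DNA you want. Expect typically over 95% bovine reads, or about nineteen million per sample before filtering, and go ahead with total extraction.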